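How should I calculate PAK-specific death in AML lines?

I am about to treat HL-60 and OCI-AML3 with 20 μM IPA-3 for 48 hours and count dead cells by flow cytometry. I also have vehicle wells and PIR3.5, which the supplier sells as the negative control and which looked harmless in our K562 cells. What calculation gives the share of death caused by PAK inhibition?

Most people subtract the PIR3.5 death from the IPA-3 death, but that assumes the isomers have identical side effects. In HL-60, expect the control to kill the large majority of cells, far more than IPA-3. This is unexplained and not widely replicated, so check it yourself. Your K562 experience validates neither new line.

Titrate both compounds (5, 10 and 20 μM) against vehicle in each line, keeping your planned density and duration. Where PIR3.5 is harmless, you have an argument against shared redox toxicity. Where it is toxic, show it unsubtracted. It then tells you nothing about how IPA-3 kills.

Keep seeding constant and compare uptake too, since the same dose can load cells differently. IPA-3 gives a signal at 450 nm under the 405 nm laser. Read unstained cells at one hour, subtract the untreated mean, and divide by diameter cubed.

For the PAK claim, blot phospho-PAK2 Ser141 and total PAK2 at two hours. Then see whether comparable suppression by an unrelated inhibitor or depletion also kills.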